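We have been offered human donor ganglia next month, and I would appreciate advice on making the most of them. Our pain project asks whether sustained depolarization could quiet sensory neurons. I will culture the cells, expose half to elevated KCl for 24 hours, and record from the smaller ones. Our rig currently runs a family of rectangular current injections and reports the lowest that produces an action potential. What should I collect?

Test each neuron with both ramps and rectangular steps, and make the ramps your primary measurement. A cell short of sodium current can often still manage one spike at a sharp onset. A gradual rise gives channels time to inactivate, which is the likely reason it uncovers deficits your present protocol could miss.

Work within the first hour after washout, from −60 mV. Fix ramp duration at 1 s and increase the peak in 100 pA increments until spiking is dependable, stopping at 10 nA. Check early that most untreated cells fire below that limit. Next, find the minimum effective 1 s step, also in 100 pA increments, and count spikes at one, two, three and four times its amplitude.

Never discard a neuron that ignores ramps but answers steps. Treat its ramp rheobase as censored at 10 nA, since removing it shrinks the apparent effect. Compare groups with these cells included, then among responders alone. Compare response fractions with Fisher's exact test too, although in human cells the evidence for fewer responders is weaker than for increased ramp rheobase.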